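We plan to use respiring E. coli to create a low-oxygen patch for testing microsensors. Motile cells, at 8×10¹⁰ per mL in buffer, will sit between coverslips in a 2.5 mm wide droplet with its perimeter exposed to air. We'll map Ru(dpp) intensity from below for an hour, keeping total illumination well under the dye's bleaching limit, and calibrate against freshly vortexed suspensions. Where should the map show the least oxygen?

Best answer: Bleaching is the obvious worry in a long recording, but your light budget already deals with it.

I'd look harder at using a uniform reference for a specimen that can develop structure. Optical effects present only in the specimen get reported as changes in whatever you meant to measure. For example, some proteins give off extra light, probably from ionized tyrosines, that no buffer blank contains. It can make a buried tryptophan appear to face the solvent.

What your reference lacks is a deposit of cells. Respiration will exhaust oxygen about 300 µm from the rim, and bacteria beyond that will stop swimming and drop onto the lower coverslip. They scatter light there, and the resulting dimness reads as oxygen. Your map will tend to put its minimum in a ring, and you might reject the centre, which is just the patch you want.

Vortexed suspensions won't reliably correct this, so identify the core without the dye. Take bright-field images throughout, confirm immotility at high magnification, and outline the dense region in every frame, since it can form within minutes and later erode. Report it as inferred anoxic, and calculate concentrations only in the surrounding motile shell.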